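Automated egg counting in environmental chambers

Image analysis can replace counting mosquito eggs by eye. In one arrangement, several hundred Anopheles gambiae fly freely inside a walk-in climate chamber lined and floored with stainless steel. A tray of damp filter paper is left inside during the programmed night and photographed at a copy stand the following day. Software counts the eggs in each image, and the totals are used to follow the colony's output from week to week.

The software can count only those eggs that reach the tray. When a large chamber goes wholly dark, females often deposit eggs on its reflective floor, possibly taking the steel for water. Agreement between automated and manual counts will not expose this loss, because both use the same paper.

The night programme should therefore include a weak light directed at the tray. Position the tray close to the resting shelter before dusk, two to three days after a blood meal. Mount a cool lamp so that it lights the paper with little spill, and power it independently of the chamber's lighting schedule so that it stays on until morning.

Evidence for this practice is informal, and there is no standard intensity or colour. Calibrate it by alternating several settings, including off. For each, count eggs in previously cleaned floor squares and scale up to the whole floor. Divide tray eggs by tray plus floor eggs, and retain the lowest intensity that gives a high fraction. Protocols requiring true darkness need separate validation before a lamp is added.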